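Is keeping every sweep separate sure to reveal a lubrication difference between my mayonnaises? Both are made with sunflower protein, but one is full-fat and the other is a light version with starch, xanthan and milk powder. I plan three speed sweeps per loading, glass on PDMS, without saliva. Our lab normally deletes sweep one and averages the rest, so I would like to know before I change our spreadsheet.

No, it cannot guarantee a difference, but it avoids hiding one. In mayonnaises like yours, friction can fall with each sweep, proportionally more in the light version. Deleting sweep one can then nearly erase the full-fat advantage, and pooling dilutes it. Whether the sample or the surface is changing, successive sweeps have different histories and are not independent replicates.

Change the spreadsheet. Run several fresh loadings per product, and average the first sweeps together, then the seconds, then the thirds. Inspect the gap at each sweep before you delete or merge anything.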